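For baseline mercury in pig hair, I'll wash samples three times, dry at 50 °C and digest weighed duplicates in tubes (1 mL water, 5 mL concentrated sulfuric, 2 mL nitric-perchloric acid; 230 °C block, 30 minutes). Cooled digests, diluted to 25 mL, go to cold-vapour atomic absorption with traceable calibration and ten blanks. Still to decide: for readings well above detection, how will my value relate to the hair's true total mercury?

My first concern is whether mercury escapes at 230 °C. The easily lost forms are elemental mercury and volatile organomercury or halide compounds. Here the hair sits in a strongly oxidising mixture that converts its mercury to Hg(II), which stays in the sulfuric acid. The tube walls above the block provide some reflux, and 5 mL of sulfuric acid won't boil dry at this temperature. Substantial loss would need something like charring after the oxidant runs out, which is unlikely with an ordinary small hair portion. Drying at 50 °C is also too mild to remove much keratin-bound mercury.

Next I ask whether mercury could remain unreleased. Cold-vapour measurement needs reducible Hg(II), so surviving methylmercury or undigested protein would make me read low. But hot nitric, perchloric and sulfuric acids destroy keratin and cleave the carbon–mercury bond readily, and 30 minutes should be enough. A meaningful shortfall would require a substantial fraction to survive that treatment. I would expect any residual loss to be a few percent at most, as a rough estimate.

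Reagent contamination could push the other way, but ten blanks will characterise it, and it matters little well above detection.

So I expect my blank-corrected value to closely match the true total mercury of the washed, dried hair, including both inorganic mercury and methylmercury. Agreement within roughly 5 to 10% is reasonable, with no important systematic bias and no correction factor needed. A certified hair material would document that recovery, but I see no reason to change the digestion.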